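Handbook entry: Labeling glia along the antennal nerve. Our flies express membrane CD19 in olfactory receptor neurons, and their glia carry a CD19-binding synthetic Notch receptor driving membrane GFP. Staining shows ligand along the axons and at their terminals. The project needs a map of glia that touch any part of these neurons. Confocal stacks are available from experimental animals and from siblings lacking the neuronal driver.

1. Score glia with GFP above the driverless background as contacting cells, wherever they lie along the neuron. The receptor responds to touch, which is what this project measures.

2. Keep the existing ligand. Trouble arises when labeling is taken to mean a synapse, because even neurexin fusions enriched at active zones can label non-partners, probably through axonal contacts. Such work requires testing ligands against known non-partners. Here, contact with an axon shaft is a correct result, so that screen is unnecessary, and confining ligand to synapses could lose wanted cells.

3. Image experimental and control animals with identical settings, since the reporter can have some activity without ligand.

4. Stain for the receptor before interpreting unlabeled stretches, because glia expressing little of it may stay dark despite contact. Performance of these systems is mixed across laboratories, so confirm that glia known to wrap the nerve light up in your stocks.

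5. Report the fraction of animals with labeled glia at each location, and describe the result as a contact map.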